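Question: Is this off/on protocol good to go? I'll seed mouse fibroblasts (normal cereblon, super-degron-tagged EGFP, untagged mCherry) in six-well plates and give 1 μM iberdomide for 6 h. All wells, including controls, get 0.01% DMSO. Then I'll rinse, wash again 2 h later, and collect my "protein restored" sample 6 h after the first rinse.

Best answer: People will ask about solvent toxicity, but your DMSO is low and matched.

The weak spot is that you're relying on washing to cancel a huge excess. Replacing the liquid around cells doesn't necessarily end a drug's action, probably because a little stays inside, and a little of a huge excess can be plenty.

You're at a thousand times the half-maximal dose or more. After that much iberdomide, EGFP comes up at 3 h and goes back down by 6 h, and your second wash won't prevent it. Your "restored" sample would sit right in the relapse, so you might decide that the tag is barely reversible.

Drop to 10 nM and keep the 6 h treatment. Normal mouse cereblon clears the reporter almost as fast at that dose, and washout then works: you get about 70% of the starting signal within 3 h and still have it a day later. On the first run, collect at 0, 3, 6 and 24 h against equally washed DMSO wells, and confirm that the last two points hold the 3 h level.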